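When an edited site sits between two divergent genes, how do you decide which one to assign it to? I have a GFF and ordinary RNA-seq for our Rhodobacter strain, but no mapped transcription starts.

I'd keep both genes as candidates and name a favourite only when there is evidence beyond distance. A regulator bound between divergent genes often controls both, so "both" and "unresolved" are legitimate assignments.

Start by locating the likely binding site. Edits can fall some way from where the protein sits, depending on which bases are editable, so use the motif if you have one, or otherwise the centre of the edit cluster after removing sites found in controls.

Next, view your RNA-seq in IGV, split by strand if possible, and mark where coverage rises ahead of each gene. For well-expressed genes this often gives the transcription start to within a few tens of bases, though the true start tends to lie a little further upstream. Where coverage is poor, use the GFF start codon, checking it against homologues because starts are often misannotated in GC-rich genomes. I wouldn't lean on promoter predictors trained on E. coli, as Rhodobacter promoters often fit them poorly.

Then compare the site with each estimated start. Activators commonly bind about 40 to 150 bp upstream, while repressors tend to overlap the promoter or start, from roughly 60 bp upstream to 20 bp downstream. As a working rule, favour one gene if only its start fits, and retain both otherwise. For many sites, use bedtools to list both neighbours, and record their distances, your call and its basis. Include downstream operon members, whose functions may be more revealing.

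The most useful extra evidence is expression after deleting or inducing the regulator. If your RNA-seq lacks that comparison, RT-qPCR of both genes in three biological replicates will do, under conditions where the regulator is active. A free alternative is to see which gene keeps the motif in relatives where the pair has separated. For a site central to your conclusions, clone the intergenic region into a reporter in both orientations, with and without the motif mutated.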